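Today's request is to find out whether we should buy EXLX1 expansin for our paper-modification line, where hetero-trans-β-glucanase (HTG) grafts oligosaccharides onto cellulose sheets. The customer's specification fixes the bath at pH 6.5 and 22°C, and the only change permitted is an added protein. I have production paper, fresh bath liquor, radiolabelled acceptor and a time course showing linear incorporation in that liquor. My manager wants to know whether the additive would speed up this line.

My first thought is whether one pH is enough. It falls short when someone asks whether an expansin can help at all and tests only at the enzyme's optimum, where stimulation may vanish despite being present elsewhere. That error comes from extending an answer beyond the conditions tested.

Here the bath must stay at 6.5, and I will be testing in that bath. A benefit at any other pH could not change the purchase, so the ordinary comparison with and without additive is the right one.

I will set up at least three reactions with the proposed EXLX1 dose and three with its storage buffer, using production paper and liquor at 22°C. Inactivated HTG will provide the blanks. I will stop within the known linear period, wash away noncovalently bound label and count the sheets.

Then I will report the corrected rates, their difference with its uncertainty, and their ratio. If the gain covers the protein's cost, I will recommend buying it for this line. Otherwise I will advise against it.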